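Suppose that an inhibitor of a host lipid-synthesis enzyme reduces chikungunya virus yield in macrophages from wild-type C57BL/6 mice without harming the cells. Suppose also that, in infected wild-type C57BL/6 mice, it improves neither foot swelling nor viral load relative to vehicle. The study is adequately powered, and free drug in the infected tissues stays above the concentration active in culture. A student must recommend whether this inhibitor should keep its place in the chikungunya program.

An animal efficacy result reflects both the drug and the host in which it is tested, and a drug that acts on the host can work in one strain's cells while doing nothing in another's.

**Question 1. When should that make you hesitate over a negative mouse study?**

Hesitate when the drug is host-directed and the efficacy model lacks an immune pathway. Trifluoperazine suppresses dengue in wild-type macrophages, but it is inactive in macrophages from interferon-receptor-deficient AG129 mice and does not improve those animals' survival. Other drugs may have a similar weakness. In such a setting, you would test drug against vehicle in macrophages from the deficient and wild-type strains, measuring viral RNA and infectious titer and confirming viability and virus growth. A response confined to wild-type cells would leave efficacy undecided until it was tested in an interferon-competent system.

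**Question 2. Does the lipid-synthesis inhibitor need that extra work?**

It does not. The macrophages and the animals are both wild-type C57BL/6, so no immune pathway is missing and the genetic background is the same. The drug is already known to act in cells from the strain in which it fails. There is no deficient strain to compare, and the interferon-competent test is the very experiment under discussion.

**Question 3. How should the student reach a recommendation?**

The student should follow the ordinary steps. First, confirm that the culture effect is more than toxicity, which holds because the cells are unharmed. Second, check exposure, which is adequate in the infected tissues. Third, check that the study can detect a useful benefit, which its power allows. Finally, compare treated animals with vehicle controls, where neither disease nor viral load improves. Activity in culture often fails to carry over to a whole animal. The student should accept the negative result and recommend removing the inhibitor from the program.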